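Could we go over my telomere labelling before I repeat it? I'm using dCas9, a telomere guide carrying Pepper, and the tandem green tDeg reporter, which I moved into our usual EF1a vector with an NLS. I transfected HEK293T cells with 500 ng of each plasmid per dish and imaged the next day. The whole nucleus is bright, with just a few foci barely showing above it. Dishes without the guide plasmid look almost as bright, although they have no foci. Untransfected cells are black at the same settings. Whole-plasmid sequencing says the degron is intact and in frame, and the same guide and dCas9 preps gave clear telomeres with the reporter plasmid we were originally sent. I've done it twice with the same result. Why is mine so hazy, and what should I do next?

Most likely you're making reporter faster than the cells can destroy it. EF1a is very strong in HEK293T, and 500 ng can leave enough undegraded protein to bury telomeres. Your bright no-guide dishes fit that, and the original reporter's success clears the guide and dCas9.

The lasting fix is the original promoter or a weak one. I'd start with UbC and compare it with the dimmer miniCMV, choosing whichever gives clear foci and nearly dark no-guide dishes. Avoid EFS, the short form of EF1a, which can still be too strong.

Before recloning, check your sequence for a stop codon immediately after tDeg. It must be at the extreme C-terminus, so a trailing NLS or vector-encoded residues can disable even an intact, in-frame degron. If anything follows it, restore the stop and put the NLS at the N-terminus.

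Meanwhile, keep guide and dCas9 constant and try 10, 25, 75 and 200 ng reporter, topping up with empty vector. Include no-guide dishes and the original reporter, image at 24 and 48 hours, and compare foci with the surrounding nucleoplasm in dim cells. If lower doses clear the haze, expression was the problem, though dilution can still leave cells too bright.

Keep an N-terminal NLS, since it generally preserves switching and helps reveal telomeres. You could also simply use the original plasmid for your next experiment.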